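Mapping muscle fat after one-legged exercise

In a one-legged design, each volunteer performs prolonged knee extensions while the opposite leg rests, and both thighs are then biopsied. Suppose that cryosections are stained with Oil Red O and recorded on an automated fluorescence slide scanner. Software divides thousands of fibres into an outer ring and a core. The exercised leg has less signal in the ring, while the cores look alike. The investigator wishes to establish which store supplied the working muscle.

Neither a control leg nor thousands of fibres can correct a stain that misrepresents location. Oil Red O reveals roughly half as many droplets as BODIPY 493/503 and puts more of its signal near the membrane. Its background may obscure droplets, and it may also stain membrane lipids. Depletion across the whole fibre can thus appear confined to the ring. The essential remedy is to measure again by another means.

1. Cut spare sections and mount both legs on one slide. Fix them, label fibre type and laminin, and stain with BODIPY for 20 minutes in darkness.
2. Excite at 488 nm and state the emission window. A 570–650 nm window, well above the green peak, has been used with the aim of favouring triglyceride.
3. Acquire images within about a day, since droplet counts may decline even while stained area holds.
4. Define rings of both 2 and 5 µm. The narrower may better represent the subsarcolemmal pool.
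5. Using uniform thresholds, calculate content as 100 × stained area / region area. Report droplet density and size as well. Test the region-by-leg interaction, which replaces region by time in this design.
6. Begin with at least 13 fibres per type per biopsy, and refine that number by repeatedly subsampling a larger pilot set.
7. Remeasure the same fibres in serial sections. The effect should exceed the coefficient of variation, 100 × SD / mean, which is typically somewhat under 10%.

Electron microscopy is an alternative. If neither is possible, report altered staining, acknowledge that core depletion may have escaped detection, and do not conclude that the outer store was preferred. Whole-fibre patterns are less vulnerable, although absolute values depend on the dye.

The evidence for this advice is narrow, coming from lean men, and BODIPY may have biases of its own. Examining some samples by electron microscopy provides an independent check.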